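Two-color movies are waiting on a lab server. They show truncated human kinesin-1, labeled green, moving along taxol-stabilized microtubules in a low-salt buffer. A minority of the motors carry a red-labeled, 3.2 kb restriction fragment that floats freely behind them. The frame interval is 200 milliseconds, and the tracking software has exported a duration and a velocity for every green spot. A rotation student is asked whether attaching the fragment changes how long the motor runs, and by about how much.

**1. The fragment exerts far less than a piconewton of drag. Does that settle the matter?**

No. Drag bears on how readily the motor lets go, whereas the movie records when it finally leaves. With DNA of this size attached, diffusion is about tenfold slower, giving a released motor more opportunity to catch the microtubule again. The time to wander a distance x is roughly x²/(2D) for diffusion coefficient D, which is still less than a millisecond over tens of nanometers. Several runs can therefore appear as one streak.

The student should anticipate durations around 35-50% longer. Support for that figure is limited, and it may shift with the construct, cargo, or buffer.

**2. How does he get a trustworthy number?**

He first sorts green tracks by whether a red spot moves with them. This matters most, because an overall average would mainly describe bare motors. Those bare motors provide a control from the same chamber.

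Next he checks that bleaching, movie length, and microtubule ends would not cut off the tail even at twice the bare mean, and records again if they would. He fits each group using an identical minimum duration and bootstraps R = τ_cargo/τ_bare for a confidence interval.

Finally, he calculates p = 1 − 1/R, the chance that the fragment changes an escape into a hidden rebinding. For example, R = 1.4 would give p ≈ 0.29. This requires short gaps and an unaltered intrinsic detachment rate.

**3. Would longer, exponentially distributed runs prove that the motor grips more tightly?**

They would not, since merged runs are also exponential. Rebinding is likely but has not been seen directly. He should verify matching velocities and make sure the fragment alone does not adhere to microtubules. Cutting the DNA shorter or adding salt should then bring R toward one.

He should publish both means, because the cargo value may overstate a zero-load reference. He should not transfer R to a stretched, anchored tether, which pulls a detached motor backward and produces a slip that is visible if it exceeds the detection limit.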